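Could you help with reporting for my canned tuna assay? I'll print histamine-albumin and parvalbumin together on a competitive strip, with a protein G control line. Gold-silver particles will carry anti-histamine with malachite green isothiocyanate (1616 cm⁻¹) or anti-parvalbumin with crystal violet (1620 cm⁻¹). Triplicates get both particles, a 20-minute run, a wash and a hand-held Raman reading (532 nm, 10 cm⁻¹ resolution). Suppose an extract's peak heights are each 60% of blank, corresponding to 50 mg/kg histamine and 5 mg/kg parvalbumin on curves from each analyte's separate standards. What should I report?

Report neither concentration from this run. You can say that the combined test signal fell to 60% of blank, which suggests that at least one analyte is present, but the two cannot be quantified separately.

The dye peaks are only 4 cm⁻¹ apart, your instrument resolves 10 cm⁻¹, and the bands themselves are broader than that gap. Because both capture reagents are printed together, position cannot separate them either. Your readings at 1616 and 1620 cm⁻¹ are essentially two measurements of one merged band, so they will fall together whichever analyte is responsible.

For illustration, if the dyes contributed equally to the blank, 60% could mean that both fell to 60%, or that one fell to 20% while the other did not change. Their contributions may well be unequal, since crystal violet is closer to resonance at 532 nm. Curves from separate standards cannot apportion that drop, and triplicates will only repeat the ambiguity. The true histamine level could therefore be far from 50 mg/kg, so don't use it to pass or reject the tuna.

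The simplest fix is to print two separate test lines, or run one strip per analyte. To keep a shared line, replace one dye with a reporter that has a well-separated band, such as 4-mercaptobenzonitrile near 2230 cm⁻¹ if your instrument reaches it. Then recalibrate in tuna extract, check mixtures with unequal analyte levels, and rerun the sample.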